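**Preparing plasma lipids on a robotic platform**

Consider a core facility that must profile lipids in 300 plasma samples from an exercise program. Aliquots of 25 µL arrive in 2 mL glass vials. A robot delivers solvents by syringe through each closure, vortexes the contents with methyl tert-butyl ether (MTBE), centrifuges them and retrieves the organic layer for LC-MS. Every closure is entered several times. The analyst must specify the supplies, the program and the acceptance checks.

Close the vials with plain PTFE discs that have no elastomer layer. The customary PTFE/silicone septum appears ideal because it is inert in front and reseals behind. Successive needle strokes split its facing, however, and agitated MTBE extracts the silicone. Intense polysiloxane ions then compete with lipids for ionization and fragmentation time. Removing the backing can reduce them on the order of a hundredfold. Substituting red rubber is much less effective, and pre-slit silicone is probably no remedy.

The needle must suit the disc. Specify point style 5, a cone with a side opening. A blunt tip occasionally cuts out a plug that blocks the syringe or falls into the sample, while a cone with a bottom opening only makes blockages less frequent.

Because PTFE remains open once pierced, queue the vials at about 4°C, process them promptly and introduce labeled internal standards before extraction. Pierced discs should not be assumed fit for storage.

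Make each 25 µL aliquot up to 800 µL in 50% methanol. After adding 750 µL of MTBE, vortex, centrifuge and remove about 520 µL from the top layer. Extract again with 600 µL of MTBE, removing about 860 µL, to recover more phospholipids and lysophospholipids. Use pure MTBE, as a blend with methanol and water may separate on standing. Match withdrawals to the observed phases so that about 100 µL of organic layer finally remains.

Qualify the closure with blanks subjected to the complete piercing and mixing sequence, since an unbroken septum conceals the fault. Compare closures by their polysiloxane ladders, whose members lie 74.019 Da apart. Examine vials for fragments and leakage, and determine mass loss over the longest queue. Finally, establish recovery, linearity, precision and carryover.

These local checks matter because support for the method comes from a single platform and concerns contaminant intensity rather than the number of lipids identified.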